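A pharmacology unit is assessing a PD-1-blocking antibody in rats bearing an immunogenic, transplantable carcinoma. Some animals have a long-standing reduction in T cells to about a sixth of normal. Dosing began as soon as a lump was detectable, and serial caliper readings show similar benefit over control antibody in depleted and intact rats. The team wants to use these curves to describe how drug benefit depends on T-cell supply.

The tumors were tiny when dosing began, which limits what these curves can reveal.

In a simple model, let N be the available T cells, a the effectors generated per cell under blockade, and D the effectors needed for control. Benefit then follows min(1, aN/D). A depleted host retaining fraction f gets min(1, faN/D).

With small D, both expressions equal one. With very large D, both approach zero. The gap is widest when aN is near D, where intact animals have just enough cells.

It follows that the team should first vary D. Compare antibody with isotype in both hosts across starting sizes. For mouse MC38, that includes 100–200 mm³, where laboratories obtain conflicting responses.

If advanced tumors resist even in intact animals, try raising a by giving every arm chemoradiotherapy first, which probably releases antigen. Controls may then benefit while severely depleted animals fall short. Test host × treatment × time on log volume in a mixed model.

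The supporting evidence is limited and comes from mice, so pilot sizes and doses in rats.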